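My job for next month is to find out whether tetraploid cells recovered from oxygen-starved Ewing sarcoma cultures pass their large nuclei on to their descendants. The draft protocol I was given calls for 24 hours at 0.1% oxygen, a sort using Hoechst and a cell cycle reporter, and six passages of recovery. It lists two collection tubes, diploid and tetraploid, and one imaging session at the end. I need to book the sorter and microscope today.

Two tubes will not be enough. Sorting does not undo hypoxia, and exposed diploids may enlarge during recovery until both fractions look alike. I could mistake that for tetraploids shrinking.

I'll sort an unexposed flask too, since its diploids should keep their size. All four fractions and the parental line need imaging immediately, at passage three, and at passage six, with ploidy confirmed. Each area gets divided by the unexposed diploid median from the same passage. This drift is known from just one line, and the time course will test ours.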